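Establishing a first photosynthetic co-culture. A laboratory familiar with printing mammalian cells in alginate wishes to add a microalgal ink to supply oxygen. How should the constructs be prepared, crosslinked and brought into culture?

Print the algae and mammalian cells in separate inks, close together for oxygen transfer but with minimal contact, which may harm the algae. An algal ring around an open lattice works well. A heat-tolerant Scenedesmus is a good first choice at 37 °C. Chlorella sorokiniana also grows there but feeds more readily on glucose. Chlamydomonas reinhardtii offers better genetic tools but suits work at 30 °C or below.

Grow an axenic culture to mid-log phase in TRIS-phosphate (TP) medium, with 0.75 g/L sodium nitrate replacing ammonium chloride, which harms mammalian cells. Check for bacteria on rich agar beforehand. Pellet at about 1,000 to 2,000 g for five minutes, wash, and fold in at around 10 million cells per mL. The laboratory's usual alginate ink should work, or use 3% alginate with 9% methylcellulose for better shape retention. Print four to six layers through a 410 µm nozzle and crosslink in 100 mM calcium chloride for five to ten minutes, or 70 mM strontium chloride for ten. Avoid PBS and citrate, which strip calcium.

Immediately soak the whole construct in TP for five minutes. Scenedesmus moved straight from strontium into RPMI-based medium can look normal yet die over several days, and a quick rinse helps little. Why the soak works is unknown, and other strains, crosslinkers or media may differ, so check both cell types with and without it.

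Culture at 37 °C and 5% CO2 in three parts mammalian medium, preferably without phenol red, to one part TP, keeping serum, supplements and algal trace elements at full strength. Change it every two days. Start with continuous red light at about 50 µmol photons per square metre per second, since blue light generates toxic products from riboflavin and algae consume oxygen in darkness. Check that the lamp does not warm the wells, and omit penicillin/streptomycin, antifungals and selection antibiotics, which can harm algae. Use 100 µg/mL ampicillin if needed.

Before committing mammalian cells, run algae-only prints under these conditions for four to seven days and confirm that oxygen rises in the light. If they struggle, try more TP, checking that the mammalian cells tolerate the dilution, as 50% can reduce viability. Alternatively, grow separate algal inserts in TP for four to seven days and give them a day in half-strength mammalian medium before assembly, which also provides more oxygen from the outset.

For the first co-culture, compare constructs with and without algae, in light and darkness, measuring oxygen and viability on days one, three and seven. Include a set at 1% oxygen if possible, because thin lattices in air may show no benefit. Chlorophyll fluorescence can overlap red dead-cell stains, so image an algae-only control.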